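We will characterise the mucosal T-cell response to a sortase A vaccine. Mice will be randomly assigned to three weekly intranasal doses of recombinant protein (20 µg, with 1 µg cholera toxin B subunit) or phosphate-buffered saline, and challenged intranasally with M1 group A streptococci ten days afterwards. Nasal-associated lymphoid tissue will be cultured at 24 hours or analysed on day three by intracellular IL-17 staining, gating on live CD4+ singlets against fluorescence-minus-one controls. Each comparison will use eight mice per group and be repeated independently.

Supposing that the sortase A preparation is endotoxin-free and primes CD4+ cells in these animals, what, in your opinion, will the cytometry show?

Let's follow the cells that make the IL-17. We prime them through the nose, a route that favours Th17 differentiation. Some leave for draining nodes and the nasal lining, so we miss those when we dissect the lymphoid tissue, but ten days after the third dose plenty should remain or be available for recall. Streptococci then bring in their own sortase A. Its position beneath the cell wall limits antibody access, but T cells see peptides from digested bacteria, so that hardly matters. By day three, recall should be under way while the primary response in saline controls is only beginning.

Could cholera toxin B produce the increase by itself? It encourages Th17 priming, and only our vaccinated mice get it. However, its innate effects should have largely faded after ten days, and the challenge supplies no antigen to recall toxin-specific cells. It may raise the background, but is unlikely to explain the whole difference when sortase-primed cells are meeting their antigen.

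Next we follow the cytokine. IL-17 is secreted, so we need the usual brief restimulation with brefeldin A or monensin to retain it. Our CD4 gate then leaves out most γδ and innate producers, which suits our question.

We should therefore see a higher percentage and number of IL-17-positive CD4+ cells in vaccinated mice on day three, forming a distinct minority population above a low saline background. PMA and ionomycin would report all Th17 cells, so measuring the sortase-specific share would take antigen restimulation, ideally alongside an adjuvant-only group.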